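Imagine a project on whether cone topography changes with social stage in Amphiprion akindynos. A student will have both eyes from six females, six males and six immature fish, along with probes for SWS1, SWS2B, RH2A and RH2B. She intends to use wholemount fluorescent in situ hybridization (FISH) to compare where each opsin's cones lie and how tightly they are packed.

Set aside one fixed, unhybridized retina per fish, and measure the densities of whole cone types there.

Question 1. Why should she do this, and how does it yield opsin maps?

FISH densities in this species are generally lower than morphological ones and differ more from animal to animal, which could blur or imitate differences between stages. The magnitude and cause have yet to be pinned down, so she cannot just scale the counts up. She should use the hybridized eyes to confirm identities: SWS1 marks every single cone, while RH2A and RH2B mark opposite partners in almost every double cone. Maps of those two shapes then serve for all three opsins.

Question 2. What should she do about SWS2B?

It is restricted to some single cones in a small temporal area, and morphology cannot distinguish them. She should chart the label itself in several fish per stage, marking separate cells where they are very scarce. A repeated pattern deserves more confidence, although its densities could still be too low.

Question 3. How can she obtain SWS2B densities too?

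She should first count SWS1-positive cells and brightfield single cones in identical FISH fields, sampling good and poor labelling alike. Next she should compare these with corresponding fields in the unhybridized eye, taking shrinkage into account. Too few cones in brightfield suggests loss, making the unhybridized eye her reference. Too few in fluorescence alone suggests missed detection, calling for better labelling or brightfield counts of whole types.

If the counts match, she can use that probe's FISH densities directly. If a deficit remains, she should multiply local morphological single cone density by the SWS2B-positive fraction in a corresponding, well-labelled field. Because this adjustment has not been validated, she should treat those values as tentative and base her main comparison of stages on the unhybridized maps.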